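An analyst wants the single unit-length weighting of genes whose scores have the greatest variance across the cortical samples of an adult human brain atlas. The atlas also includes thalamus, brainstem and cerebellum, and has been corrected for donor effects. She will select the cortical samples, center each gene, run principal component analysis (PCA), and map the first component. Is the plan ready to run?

She is dropping the most contrasting samples before estimating an axis. That can be costly when the axis is meant to capture a trend extending beyond the retained region. In partial least squares against coordinates, noncortical samples can improve gradients for explaining cortical myelination, probably by clarifying brain-wide directions.

That benefit requires an axis that outside samples can help to identify. Hers is defined entirely by variance among the cortical samples, and their first principal component maximizes that quantity by construction. No weighting learned elsewhere can exceed it.

The plan is ready. She should run PCA on the centered cortical matrix, map the first scores, and report the fraction of variance explained.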